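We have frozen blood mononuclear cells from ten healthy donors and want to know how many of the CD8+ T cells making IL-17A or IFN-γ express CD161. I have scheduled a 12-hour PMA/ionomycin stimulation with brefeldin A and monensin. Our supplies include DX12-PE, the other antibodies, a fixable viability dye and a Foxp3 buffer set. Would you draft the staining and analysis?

The customary protocol puts CD161 in the surface cocktail, but your stimulation sharply lowers surface CD161, apparently through internalization. Responding cells would be misread as negative, lowering both fractions you want. The essential change is to add DX12 after permeabilization, when it can recover at least some of that signal.

1. Set aside unstimulated cells from every donor and handle them identically.
2. After stimulation, apply the viability dye, followed by surface antibodies to CD3 and CD8.
3. Fix and permeabilize with your Foxp3 set, then block Fc receptors. A different buffer or CD161 clone would need its own validation.
4. Incubate with DX12, anti-IL-17A and anti-IFN-γ together in permeabilization buffer for 30 minutes at 4°C.
5. Wash twice in that buffer and acquire.
6. Draw gates from permeabilized fluorescence-minus-one controls, and inspect a CD161-negative population within the sample for nonspecific binding.
7. For each cytokine, divide the CD161+ cytokine-positive CD8+ count by the total cytokine-positive CD8+ count. Describe the result as combined surface and intracellular CD161.

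The evidence is thin and the size of the bias uncertain, so measure it in a few donors. Split their stimulated and unstimulated cells, and stain CD161 before fixation in one half and after permeabilization in the other. For each order, retention is the stimulated CD161+ frequency divided by the unstimulated frequency. Expect it to be nearer one with the later stain. If it remains low, look at cell death and shorten the stimulation.

Unstimulated cells should look similar either way. A lower frequency after permeabilization points to epitope damage, and a higher one to background or an existing internal pool.

This stain cannot separate internalized CD161 from new protein trapped by the inhibitors. To learn which cells were positive beforehand, sort them before stimulating. Keep measuring IL-17A directly, too, because CD161 is a poor substitute after PMA/ionomycin.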